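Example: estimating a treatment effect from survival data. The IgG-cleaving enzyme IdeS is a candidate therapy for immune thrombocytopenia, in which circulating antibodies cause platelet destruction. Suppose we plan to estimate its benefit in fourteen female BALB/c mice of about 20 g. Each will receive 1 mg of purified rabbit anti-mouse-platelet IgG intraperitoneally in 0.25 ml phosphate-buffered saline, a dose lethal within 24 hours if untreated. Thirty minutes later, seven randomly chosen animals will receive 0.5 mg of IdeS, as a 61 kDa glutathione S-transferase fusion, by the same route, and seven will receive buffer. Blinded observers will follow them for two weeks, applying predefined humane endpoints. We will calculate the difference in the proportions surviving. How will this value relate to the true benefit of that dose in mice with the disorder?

The shared injection site catches my attention first. After thirty minutes, much of the antibody will still be in the peritoneal cavity, so IdeS will cleave some before it reaches the blood. That would inflate the survival benefit only if the same dose would fail against antibody that was already circulating.

So I check the amounts. Half a milligram of a 61 kDa fusion is about 8 nmol, and 1 mg of IgG is about 7 nmol. That is roughly one enzyme molecule per antibody, for a catalyst that cleaves rabbit IgG rapidly. A protein of this size is absorbed from the peritoneum, and even a few percent reaching the blood should be ample. Cleavage at the hinge disables Fc-mediated clearance even when antibody is already bound to platelets. Local digestion may therefore soften the initial platelet fall, but survival is unlikely to depend on it.

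Could the protection be temporary, or the fragments still lethal? The antibody is given once, so nothing replaces it after cleavage. The F(ab')2 fragments can still bind platelets, but they cannot engage Fc receptors and are cleared relatively quickly. They would need strong direct platelet toxicity to cancel the benefit, which I have no particular reason to expect. Two weeks of observation would also capture delayed deaths.

I expect all or nearly all treated mice to survive and the controls to reach their endpoints within about a day. The difference should be close to 1 and should fairly reflect the true survival benefit of this dose in this passive antibody model. That estimate applies to early treatment of disease induced by rabbit IgG. Rescue after severe bleeding, or treatment of ongoing mouse autoantibody production, would be a separate question, particularly as IdeS cleaves several mouse IgG subclasses poorly.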